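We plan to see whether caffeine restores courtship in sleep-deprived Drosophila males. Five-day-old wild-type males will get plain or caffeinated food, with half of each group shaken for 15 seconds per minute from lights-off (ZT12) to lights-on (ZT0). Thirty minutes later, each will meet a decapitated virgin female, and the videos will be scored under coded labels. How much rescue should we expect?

Coded labels dispose of the usual concern, which is a scorer who hopes that the drug works.

I would look instead at the assumption that one lost night supplies something to rescue. Whether an impairment appears can depend on how long a challenge lasts and when it ends, and where none appears, even an effective remedy looks useless.

Your plain-food males will probably court about as much as their rested counterparts, so you could dismiss caffeine without having tested it. Shaking from ZT12 to ZT0 leaves courtship roughly intact, for reasons still unknown. The same 12 hours moved to ZT16-ZT4 reduces it, and 16 hours impairs it severely.

Shake from ZT12 to ZT4, and assay all four groups 30 minutes afterwards. Add plain-food males shaken from ZT20 to ZT4 at 30 seconds per minute, which matches both total shaking and finishing time. They should court much more than the 16-hour males, indicating that the deficit you are treating comes from prolonged sleep loss.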